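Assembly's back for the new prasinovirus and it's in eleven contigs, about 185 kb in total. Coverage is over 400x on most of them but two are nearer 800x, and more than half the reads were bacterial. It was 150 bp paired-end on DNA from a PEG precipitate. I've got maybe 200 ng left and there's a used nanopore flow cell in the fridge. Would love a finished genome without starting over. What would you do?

I'd put the remaining DNA on the nanopore, since a few long reads should join those contigs. At 185 kb you probably have nearly everything, and the two 800x contigs are likely collapsed two-copy repeats, possibly terminal inverted repeats.

First view the assembly graph in Bandage and reassemble viral reads subsampled to about 100x, which may close some gaps for free.

Check that the flow cell matches your kit and has a few hundred active pores, then nuclease wash it. Use about 150 ng, unsheared, in a ligation prep, barcoded if carryover matters. Even with the bacteria, 50 to 100 Mb is plenty. Assemble with Flye, polish with your short reads and check that reads span each repeat.

Keep the rest for PCR and Sanger sequencing across gaps, your fallback if the flow cell is dead or the DNA fragmented.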